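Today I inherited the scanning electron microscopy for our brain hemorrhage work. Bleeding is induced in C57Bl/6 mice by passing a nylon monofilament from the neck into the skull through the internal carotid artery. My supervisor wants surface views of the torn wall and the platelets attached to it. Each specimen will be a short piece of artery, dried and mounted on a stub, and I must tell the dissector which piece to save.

I need the whole intracranial internal carotid, cut flush with the carotid canal and extending into both terminal branches. Saving only the fork shown in diagrams would probably discard most tears. In C57Bl/6 mice the artery turns sharply on entering the skull, and the filament usually appears to go through the wall of that proximal stretch. I will search from that end outward, as the position differs among animals and probably among strains or filament sizes. Because this rests on few observations, I will check our own exit sites in fresh cadavers with the filament still inserted.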